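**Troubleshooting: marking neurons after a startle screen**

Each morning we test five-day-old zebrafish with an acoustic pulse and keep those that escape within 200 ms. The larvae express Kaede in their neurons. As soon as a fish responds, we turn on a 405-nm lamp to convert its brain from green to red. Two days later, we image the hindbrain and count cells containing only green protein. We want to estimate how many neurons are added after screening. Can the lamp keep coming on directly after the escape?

Keep illuminating directly after the escape, and expose for long enough to convert the existing protein thoroughly.

A deliberate pause is useful when the reporter is CaMPARI2 and the goal is to record a momentary burst of firing. Its conversion depends on calcium, and short pulses often work better starting 500-750 ms after the stimulus than at 250 ms. Evidence for that window varies by laboratory, so CaMPARI2 users should test a range of delays themselves.

These fish carry Kaede, which converts under violet light regardless of calcium. Its red signal records which cells contained the protein during exposure, so there is no activity-dependent window to wait for.

Proceed with the ordinary protocol:

1. Calibrate the exposure on spare larvae. Lengthen it until green fluorescence stops falling, and make sure the animals remain healthy.
2. Screen each experimental fish and apply that exposure, noting the time.
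3. Image a few larvae straight away through the full depth of the hindbrain. If deep cells are still green without red, improve the illumination, because those cells would later be counted as new. This is the most important check.
4. Rear the fish for two days, shielded from violet and ultraviolet light. Keep unconverted siblings alongside them to reveal stray conversion.
5. Acquire green and red channels sequentially with fixed settings, leaving the microscope's 405-nm laser off.
6. Count green-only cells within the same anatomical boundaries in every animal. Classify cells containing both colors as preexisting, since older neurons continue to make green Kaede.
7. Summarize the counts per fish, treating each fish as one replicate.

The result estimates how many neurons began expressing the reporter after screening. Expression can start some time after a cell's last division, so add EdU labeling if you need to establish when the cells were born.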